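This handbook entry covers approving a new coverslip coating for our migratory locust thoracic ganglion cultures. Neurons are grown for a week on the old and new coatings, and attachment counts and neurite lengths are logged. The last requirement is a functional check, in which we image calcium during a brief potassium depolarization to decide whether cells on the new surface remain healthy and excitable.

Most people would first borrow another insect's AM dye protocol. Follow these steps instead.

1. Load Cal-520 AM at 8 µM for 90 minutes at 30 °C. Cultured locust neurons rapidly trap and export several other AM indicators, making healthy cells appear inactive.
2. Watch a spare coverslip for a full session, checking for even, lasting fluorescence. Cal-520 works in antennal lobe cultures but needs verifying in thoracic ones.
3. Finish with 5 µM calcimycin, which admits calcium directly. If cells barely brighten, fix the loading before judging the coating.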